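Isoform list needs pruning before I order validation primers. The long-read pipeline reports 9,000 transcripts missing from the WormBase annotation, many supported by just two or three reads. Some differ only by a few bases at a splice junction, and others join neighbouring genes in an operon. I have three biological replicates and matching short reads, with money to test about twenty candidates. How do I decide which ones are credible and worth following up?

I'd filter on reproducibility and short-read junction support, then choose by biological interest. Expect most of the 9,000 to drop out. Run SQANTI3 with the current WormBase annotation and your short-read junctions from STAR, then apply these starting thresholds.

- Require detection in at least two replicates, with about ten full-length reads in total. Prefer all three replicates for anything you will test.
- Require canonical splice sites and at least three to five uniquely mapped short reads across every novel junction.
- Treat shifts of a few bases as alignment errors unless short reads support the exact position. Keep those that pass, since closely spaced alternative 3′ splice sites are real in worms, particularly in the germline.
- Drop transcripts that are merely 5′ truncations, unless an SL1 or SL2 leader supports the start. Also drop ends followed by A-rich genomic sequence, which suggests internal priming, and junctions flanked by direct repeats, which suggest template switching.
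- Set operon fusions aside, as most will be unprocessed polycistronic RNA. Rescue those with a reproducible spliced junction between the genes, especially if it preserves the reading frame.

Rank the survivors by their share of the gene's expression, favouring those above about 10%, and by whether they change the protein or bear on your question. Inspect the top fifty in IGV, which quickly exposes repeats and poor alignments.

I'd spend the budget on about fourteen strong new exons or splice variants, three small junction shifts or fusions, and three borderline candidates of particular interest. Use RT-PCR on independent RNA, with a no-RT control and a known isoform as a positive control, and Sanger sequence the products. Primers in flanking exons show both isoforms together, while a junction-spanning primer is better for rare ones. Tiny shifts need capillary sizing or amplicon sequencing, and a new combination of known junctions needs one amplicon covering all the distinguishing features.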